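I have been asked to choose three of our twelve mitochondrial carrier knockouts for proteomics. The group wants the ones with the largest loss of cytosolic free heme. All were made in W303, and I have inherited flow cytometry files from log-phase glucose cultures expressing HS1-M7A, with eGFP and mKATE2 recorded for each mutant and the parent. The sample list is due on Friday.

Before I sort anything, I need to know whether this sensor had room to fall. The familiar 20-50% occupancy of M7A comes from S288C derivatives, where a transposon partly disables Hap1. W303 has functional Hap1 and much less free heme, so M7A is usually nearly empty in the healthy parent. A severely depleted mutant could look just like it, and I would be spending the proteomics budget on a ranking of noise.

The high-affinity HS1 should be about 70% occupied here, which makes it the likely choice. That figure rests on few cultures, and its advantage for depletion is inferred from the baseline, so I will check it myself.

1. I will confirm the HAP1 genotype of our parent and make sure the knockouts share it.
2. I will read both sensors in untreated parent cultures. M7A sometimes reaches 40% even with functional Hap1, so I will keep whichever has a downward range most clearly larger than replicate noise.
3. I will calibrate in each strain, taking R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells. With R as eGFP/mKATE2, occupancy is (R − R_empty)/(R_full − R_empty).
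4. If the parent gives a few percent with M7A and substantially loaded HS1, I will treat it as normal and remeasure all twelve mutants with HS1. If occupancy is unexpectedly high, I will consider peroxide, which mobilizes heme, and assay catalase.
5. I will rank the mutants by their drop in occupancy. Converting to concentration would only add assumptions about affinity and heme oxidation state.
6. I will measure total heme separately before calling any candidate heme-deficient, since the two pools can move in opposite directions.

I should tell the group today that new transformations will probably push the list past Friday.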